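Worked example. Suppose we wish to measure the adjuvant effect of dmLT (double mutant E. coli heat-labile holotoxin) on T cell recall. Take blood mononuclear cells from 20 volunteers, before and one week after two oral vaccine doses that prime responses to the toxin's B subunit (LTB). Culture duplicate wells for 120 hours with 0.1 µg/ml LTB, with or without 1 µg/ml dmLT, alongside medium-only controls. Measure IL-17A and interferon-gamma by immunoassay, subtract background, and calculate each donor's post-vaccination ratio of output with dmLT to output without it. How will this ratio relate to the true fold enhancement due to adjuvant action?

At first sight, the ratio measures adjuvant action directly, since the same donor's cells receive the same LTB dose with and without dmLT. This requires that dmLT add no antigen of its own.

However, dmLT contains five B subunits, which make up roughly two thirds of its mass. Adding 1 µg/ml therefore supplies about 0.7 µg/ml of LTB, raising the total from 0.1 to about 0.8 µg/ml. The comparison changes antigen dose roughly eightfold in donors who have just been primed against that antigen.

This would matter little if 0.1 µg/ml already gave maximal recall, but nothing here establishes that, and such a low dose may well be submaximal. Medium subtraction cannot remove the extra response. Nor can the pre-vaccination samples, because the vaccine-induced cells that respond to the extra antigen were largely absent then.

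To separate the effects, compare the dmLT wells with wells containing about 0.8 µg/ml LTB alone, within an LTB titration. Alternatively, test dmLT with an unrelated recall antigen, including dmLT-only wells to measure the response to the adjuvant itself.

As designed, the ratio combines adjuvant action with increased antigen dose and will probably overestimate the true enhancement for both cytokines, by an unknown amount. It could exceed one with no adjuvant effect at all.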